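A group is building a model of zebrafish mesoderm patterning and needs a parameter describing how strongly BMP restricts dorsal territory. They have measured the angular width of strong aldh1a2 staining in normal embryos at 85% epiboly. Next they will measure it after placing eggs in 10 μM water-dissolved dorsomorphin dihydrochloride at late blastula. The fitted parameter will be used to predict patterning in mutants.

Start with what produces the widening. As a rough linear approximation, Δθ = S × f, where S is the sensitivity to BMP and f is the fraction of signalling lost. The fit returns Δθ divided by the assumed f, so:

fitted S = true S × (actual f / assumed f).

Actual inhibition depends on drug reaching the cells, whereas the experimenter sets only the bath concentration. Anything that weakens inhibition therefore shrinks the fitted sensitivity, however many embryos are measured. Leaving chorions on reportedly weakens this treatment greatly, probably by limiting access. It follows that they should come off first.

Treat all embryos at 3 hours with 0.5 mg/mL pronase until chorions begin collapsing, then wash three times in E3. At sphere to dome, transfer them into 10 μM drug or water control over pre-equilibrated agarose, and incubate in darkness at 28°C. Calculate Δθ between these dechorionated groups. Dorsalization will be moderate, so do not assume f = 1.

One laboratory's unquantified observation supplies no correction factor. To gauge the difference, also measure Δθ in intact siblings.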